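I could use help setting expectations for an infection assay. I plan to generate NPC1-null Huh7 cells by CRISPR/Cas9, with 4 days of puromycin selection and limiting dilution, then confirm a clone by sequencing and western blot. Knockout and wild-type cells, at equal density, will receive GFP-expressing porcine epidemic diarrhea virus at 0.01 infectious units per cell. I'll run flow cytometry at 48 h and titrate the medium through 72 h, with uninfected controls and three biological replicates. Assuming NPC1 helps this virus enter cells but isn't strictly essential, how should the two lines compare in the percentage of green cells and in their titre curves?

Suppose we get the wrong answer despite clean sequencing and a blank western. Where could it have slipped in? One candidate is an off-target edit, but it would have to hit a gene that materially affects this infection, which is unlikely with a well-chosen guide.

Limiting dilution is the more credible step. Huh7 cells are heterogeneous, and we are comparing one cell's descendants with a mixed population. Clonal differences could distort the effect size or mask a weak phenotype. To reverse a substantial entry defect, though, our clone would have to be unusually permissive. Restoring NPC1 in that clone would settle attribution.

We should also consider saturation. Starting with about 1% of cells infected leaves room for several rounds, each compounding the entry disadvantage. Wild-type cells may plateau or detach late, narrowing the gap, but our time course should show that.

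So we expect a clearly lower, nonzero percentage of green knockout cells at 48 h. Their titre curve should rise later and run below wild type, with the widest gap during active growth and perhaps some catching up by 72 h. That gap reflects cumulative spread, so we shouldn't read it as the fold change in a single entry event.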